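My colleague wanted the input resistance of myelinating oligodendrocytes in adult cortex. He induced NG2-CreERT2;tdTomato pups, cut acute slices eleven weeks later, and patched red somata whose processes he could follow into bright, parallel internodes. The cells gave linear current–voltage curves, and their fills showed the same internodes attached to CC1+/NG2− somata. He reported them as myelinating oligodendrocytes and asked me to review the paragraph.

A sample chosen by fluorescence contains only the stages bright enough to see. This becomes a problem with native GCaMP3 in NG2-CreERT2 mice, where the signal wanes as oligodendrocytes mature. In those slices, a visible cell with a linear curve and CC1+/NG2− staining is probably still differentiating, even months after induction.

My colleague used tdTomato, however, and it was plainly bright in the stage he wanted, since he could see internodes before he placed the pipette. There is no reason to carry the GCaMP3 concern over to this reporter. His fills also confirm that the sheaths belonged to the recorded cells, so the electrical profile and markers agree with direct anatomical evidence.

I told him that his classification is right and that he should keep the term "myelinating oligodendrocytes." He can calculate input resistance as usual, dividing a small voltage step by the steady change in current, and summarize the values by animal. His methods need only the ordinary description of the reporter and targeting criteria.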